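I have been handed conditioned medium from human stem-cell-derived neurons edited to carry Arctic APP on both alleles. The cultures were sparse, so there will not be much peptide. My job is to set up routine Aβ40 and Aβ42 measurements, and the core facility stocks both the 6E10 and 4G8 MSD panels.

First I will dilute one pool of medium across both panels, keeping whichever quantifies each peptide furthest down with good linearity and spike recovery. I am tempted to skip 4G8 because Arctic alters its epitope, but binding can survive a substitution, and background and peptide forms also determine sensitivity. In young homozygous Arctic mouse brain, 4G8 is actually the better first bet, though on slim evidence that may not hold for medium. Even my winner could under-read, so absolute concentrations will need synthetic Arctic standards.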